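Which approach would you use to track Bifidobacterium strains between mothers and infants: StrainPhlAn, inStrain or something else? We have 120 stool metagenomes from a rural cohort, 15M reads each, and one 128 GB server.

I'd use inStrain for the transmission calls, with StrainPhlAn as a cross-check. inStrain's popANI accounts for minor alleles, so it can detect sharing when the infant's strain isn't the mother's dominant one. Your main limit will be maternal coverage: 15M reads of 150 bp gives about 10x for a species at 1% abundance, but only 1x at 0.1%.

Run MetaPhlAn 4 first to see which pairs are testable. Then assemble each sample with MEGAHIT, bin with MetaBAT2 and combine good bins with public genomes, since rural strains may be poorly represented. Dereplicate with dRep at 95% ANI, keeping other genera as decoys. Check B. longum separately at 98%, because subspecies longum and infantis can coexist.

Map with Bowtie2, then run inStrain profile and compare in database mode. The usual sharing criteria are 99.999% popANI over at least half the genome, with 5x in both samples. Your server will cope if you profile two or three samples at a time and compare one species at a time.

If few mothers reach 5x, make StrainPhlAn the main analysis, as it tolerates somewhat lower coverage but sees only dominant strains. For crucial pairs, sequence deeper or culture on mupirocin MRS agar.

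Use unrelated pairs from the same village as your background sharing rate, and report low-coverage pairs as untestable rather than negative.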